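The protein GRA5 sits at the rim of cultured Toxoplasma cysts, but mild detergent left in the staining buffers can strip it from older ones. It then seems to move inward with age. A brief detergent pulse preserves the rim, though why age matters is unsettled.

I've also been reading about YAP1, a gene regulator that slips off chromatin when cells are fractionated. It looks soluble, while firmly bound histones look normal. In both cases, preparation removes something weakly attached and the loss passes for biology.

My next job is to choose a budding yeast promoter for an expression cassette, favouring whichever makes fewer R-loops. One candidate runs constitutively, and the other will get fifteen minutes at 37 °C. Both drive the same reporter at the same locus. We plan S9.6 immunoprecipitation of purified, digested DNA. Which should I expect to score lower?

Here too, something must stay attached through processing. Extraction is my detergent, constitutive hybrids are my histones, and newly induced hybrids may be my GRA5 or YAP1. This assay can miss heat-induced hybrids entirely while finding constitutive ones, probably because the former are unstable. I therefore suspect the heat promoter will win, deservedly or not.

Before choosing, I'll compare them by R-ChIP, pulling down FLAG-tagged RNase H1 crosslinked inside cells. Cultures get 1% formaldehyde for ten minutes at their own temperature before pelleting. I'll include unshifted cells, and judge each reporter against an intergenic site and identically treated empty-vector cells, since heavy transcription alone gives spurious signal.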